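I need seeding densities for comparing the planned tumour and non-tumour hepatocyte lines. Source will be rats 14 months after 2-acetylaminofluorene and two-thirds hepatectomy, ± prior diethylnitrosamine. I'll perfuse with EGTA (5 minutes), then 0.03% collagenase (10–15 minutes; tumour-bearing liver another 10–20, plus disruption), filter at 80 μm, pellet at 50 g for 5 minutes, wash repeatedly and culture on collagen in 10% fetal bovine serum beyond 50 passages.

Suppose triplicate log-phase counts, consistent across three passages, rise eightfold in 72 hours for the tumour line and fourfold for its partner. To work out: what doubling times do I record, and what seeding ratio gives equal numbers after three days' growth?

Eightfold growth is three doublings in 72 hours and fourfold is two, so I mainly need to check whether those rates will carry over to the comparison.

Could space run out? I estimate confluence at roughly 100,000 cells per square centimetre, depending on cell size. Starting the tumour line at 20,000 would demand 160,000 and flatten its growth, whereas 5,000 gives a comfortable 40,000, which ordinary feeding should support. Attachment lag matters less. A shared 12-hour lag would give about 5.7-fold and 3.2-fold growth, shifting the required ratio only from 2 to about 1.8.

I also wonder which cells I am counting. Hepatocytes are roughly 20–30 μm across, against about 10 μm for stellate cells, endothelial cells and macrophages, so they sediment several times faster and repeated 50 g washes enrich them strongly. Macrophages and sinusoidal endothelium are unlikely to last 50 passages in this medium. Stellate cells or the progenitors stimulated by this regimen are more credible, because mature hepatocytes divide poorly in culture. A 0.1% minority needs only ten doublings to match a static majority, and 50 passages allow roughly 80. I would therefore check albumin and HNF4α against cytokeratin 19 and desmin before attributing differences to hepatocytes, especially in the non-tumour line. However, any such takeover should be long finished, and steady rates over three passages argue against a mixture still shifting. It would affect what I call a line, but its measured growth rate would hold.

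I would record doubling times of 24 hours for the tumour line and 36 hours for its partner, and seed tumour to non-tumour at 1:2. For example, 5,000 and 10,000 viable cells per square centimetre should each reach about 40,000 after three days of log-phase growth.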